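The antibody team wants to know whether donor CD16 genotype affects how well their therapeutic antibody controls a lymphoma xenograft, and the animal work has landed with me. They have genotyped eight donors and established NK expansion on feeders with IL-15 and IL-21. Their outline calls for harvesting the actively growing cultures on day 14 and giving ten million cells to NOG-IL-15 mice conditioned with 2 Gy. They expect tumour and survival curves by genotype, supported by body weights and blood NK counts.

Before these curves can say anything about genotype, every donor's mice must tolerate the transfer. NK cells fresh from cytokine culture release interferon-gamma on arrival, and irradiated recipients can lose weight within a day or two, although the causal link is unproven. Some donors provoke drastic losses. If those donors happen to share a genotype, early removals could masquerade as a survival effect. Depleting T cells would not reliably help, as that targets later graft-versus-host disease.

The central fix is to let the cells spend their last two to four days without cytokines. Engraftment and antibody-dependent antitumour activity should survive this pause.

First, I will set up first-cycle cultures, which engraft better than thawed, re-expanded ones, and make them large enough to absorb some cell loss. On culture day 10, the mice get a baseline weighing and 0.9 Gy, a dose I must verify on our machine. The proposed 2 Gy is probably too much, given that this strain recovers slowly even from 1.5 Gy.

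On day 12, all eight cultures get washed and reseeded in medium lacking every cytokine, IL-15 included. I will hold back a stimulated sample of each. On day 14, I want to see CD69 lower than in those samples, with NKp46, NKG2D, CD38 and especially CD16 preserved. Then I will recount and inject ten million viable cells.

Weighing continues at injection and every day thereafter, with particular attention at 24–48 hours. Weekly human CD45-positive, CD56-positive blood counts will help me interpret tumour control, because donors' peaks can differ by tens of times.

The supporting evidence is narrow and other groups have had mixed success. Before implanting tumours, I will test each donor against irradiation-only mice, expecting steady weight and no detectable human interferon-gamma in plasma. If the cells still cause losses, I will move everyone towards four days of rest, so long as viability holds.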